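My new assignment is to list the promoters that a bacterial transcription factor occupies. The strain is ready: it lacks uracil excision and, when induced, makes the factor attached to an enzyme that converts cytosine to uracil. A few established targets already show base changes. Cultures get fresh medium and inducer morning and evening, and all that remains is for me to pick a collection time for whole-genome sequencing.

My instinct is to wait, because edits are permanent. Yet their carriers can lose ground. Signal may top out around one day and then sink across targets despite mild passaging, probably because mutated cells grow more slowly. I therefore cannot extrapolate upward from an early reading.

I'll freeze samples at 12, 24, 36 and 60 hours, check the best-edited base of several strong and weak targets by Sanger sequencing, and submit whichever time scores highest. If I cannot check, I'll take 24 hours, knowing that my system's optimum could differ.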